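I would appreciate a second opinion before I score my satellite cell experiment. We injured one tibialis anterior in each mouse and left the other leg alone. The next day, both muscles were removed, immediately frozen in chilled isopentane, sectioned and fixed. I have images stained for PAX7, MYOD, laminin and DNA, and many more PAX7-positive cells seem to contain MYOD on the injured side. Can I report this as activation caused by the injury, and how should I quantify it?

Yes, provided the counts bear out your impression. Activation markers become harder to interpret when satellite cells have been digested out of living muscle. The warm incubation stimulates p38 and JNK, so even cells from an uninjured leg begin to activate. That is why people who need potent live cells keep digestion brief and block both kinases from harvest onwards.

Your muscles were frozen whole on removal, and the cells were stained where they lay. There was no digestion to provoke that response, and you need no inhibitors or changes to your preparation.

Code the images so that you score them blind, and sample comparable regions at several levels of each muscle. Identify PAX7-positive nuclei beneath the basal lamina, then apply one MYOD threshold throughout, set with your negative staining control. Calculate the MYOD-positive fraction for each muscle. Compare the two legs with a paired analysis, using the animal as the unit, and report the difference with its confidence interval.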